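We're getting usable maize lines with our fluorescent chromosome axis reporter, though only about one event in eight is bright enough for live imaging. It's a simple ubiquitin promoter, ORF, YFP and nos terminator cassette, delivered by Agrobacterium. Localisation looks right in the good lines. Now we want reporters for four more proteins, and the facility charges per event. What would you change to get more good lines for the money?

My first change would be to use each gene's own promoter and genomic sequence, with about 2 to 3 kb upstream, the introns and around 1 kb downstream. Ubiquitin promoters are strong in leaves but don't guarantee good expression in meiocytes, and intronless ORFs with a nos terminator can be prone to silencing. Native expression may be dim for scarce proteins, so check anther expression data first. For those, or for very long genes, keep maize Ubi1 with its first intron, retain a few of the gene's early introns and replace nos with a stronger or double terminator.

I'd also use a bright monomeric tag, such as maize codon-optimised mNeonGreen, or mScarlet-I for anything you want to image alongside your YFP line. Use a flexible linker of 10 to 15 residues, at whichever end has tolerated tagging in other species. A protoplast assay cheaply catches broken ubiquitin-driven fusions, though it won't predict meiotic brightness.

Ask the facility whether it can supply only single-copy, backbone-free events, or let you screen before you pay for regeneration. With ubiquitin constructs, callus or root fluorescence may be a useful filter, but first check that root brightness predicts meiocyte brightness in your existing lines. Measure copy number and anther transcript levels in a few bright and dim lines too. If the dim ones are multicopy, prioritise copy screening. Low RNA from single copies favours changing the cassette, while plentiful RNA suggests poor translation or protein turnover.

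Before committing to all four, try the new design on one protein with about ten events, then order in batches and stop at two or three good independent lines. At your current rate, 17 events give about a 90% chance of at least one good line, which is a useful fallback budget. Check pollen fertility and chromosome pairing in the keepers, and mutant complementation where possible, since the brightest lines can disturb meiosis.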